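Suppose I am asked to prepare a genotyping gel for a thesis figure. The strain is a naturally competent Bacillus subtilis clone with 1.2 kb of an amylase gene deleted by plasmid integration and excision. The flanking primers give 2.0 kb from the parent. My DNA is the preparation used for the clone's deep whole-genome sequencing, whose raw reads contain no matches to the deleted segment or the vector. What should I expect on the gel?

I should see 0.8 kb from the mutant beside 2.0 kb from the parent. Do I need anything more? Integration and excision in a competent bacterium can leave a gene copy elsewhere, though the evidence is thin, and flanking PCR would miss it. But deep sequencing of this very DNA would have picked up the segment wherever it lay, and there are no such reads. PCR inside the deletion is therefore unnecessary. I'll run the usual flanking reactions on mutant, parent and water, and use that gel for the figure.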